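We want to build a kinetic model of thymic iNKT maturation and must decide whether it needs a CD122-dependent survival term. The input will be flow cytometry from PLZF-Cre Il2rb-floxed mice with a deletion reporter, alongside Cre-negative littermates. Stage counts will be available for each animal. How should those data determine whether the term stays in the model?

Most people would set CD122 to zero in the mutant from the onset of PLZF expression and fit the counts. Those counts will be normal, despite the severe germline phenotype, so the fit would discard the term. But the zero is wrong, because this cross deletes late, spares some cells and leaves receptor on deleted ones.

Derive the real input by staining CD122 at each of stages 0 to 3. Mean intensity is background plus a contribution proportional to receptor, so deleted cells retain the fraction

r = (deleted − background) / (same-stage littermate − background).

Let f be the reporter-positive fraction at that stage. If undeleted cells match the littermate level, the population's average receptor relative to normal is

A = (1 − f) + fr.

At stage 0, f is small and A is near one. In mature cells, f stays below one and r above zero, so A never reaches zero. The counts therefore contain no observation of a receptor-free population.

Enter the measured levels, keep the survival term, and try mixed knockout and wild-type marrow chimeras to constrain it.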